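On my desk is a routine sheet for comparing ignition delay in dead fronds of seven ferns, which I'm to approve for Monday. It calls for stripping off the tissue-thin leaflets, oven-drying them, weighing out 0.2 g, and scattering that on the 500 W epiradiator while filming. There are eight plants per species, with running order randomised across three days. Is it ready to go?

Heater drift would be most people's concern, but the randomised order keeps it from systematically favouring a species. What the sheet never establishes is that the response will be slower than the loading. Under a strong enough stimulus, everything reacts as soon as it arrives, and the measurements bunch at the bottom of the scale whatever the underlying differences.

Scattering leaflets takes a moment, and the first to touch the disc might be burning before the last have fallen. I could end up reporting seven similar ferns simply because none had time to differ.

That's only a suspicion for ferns, but fine grass can ignite instantly on a 500 W disc. Its measurable delays, around 1–4 s, come from reduced heating on mesh 1 cm up, at 370–400 °C.

I'll withhold approval until I've filmed our flimsiest leaflets on the disc. Unless they clearly outlast loading, I'll install 2-mm wire mesh at 1 cm and check it with a thermocouple. I'll tune the gap so that the flimsiest wait many frames and the sturdiest still flame, and write that fixed height into the sheet.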